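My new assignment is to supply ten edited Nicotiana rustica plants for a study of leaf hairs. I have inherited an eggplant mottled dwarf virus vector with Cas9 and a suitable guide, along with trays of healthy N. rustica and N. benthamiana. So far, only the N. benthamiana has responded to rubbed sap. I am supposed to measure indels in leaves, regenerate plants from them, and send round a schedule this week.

In graft-infected tobacco, leaf editing runs roughly threefold higher in rootstocks than in scions, despite what phloem flow would suggest. So I will put N. rustica underneath, let an N. benthamiana scion heal on it for a week, and inoculate that scion. Since the evidence is thin and my species differs, I will also try the reverse and let indel frequencies decide.

Regeneration apparently favors uninfected cells, so I will provisionally halve the leaf figure. Leaves at 60% would imply 30% edited plants, meaning about 34 regenerants for my ten, plus extras.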